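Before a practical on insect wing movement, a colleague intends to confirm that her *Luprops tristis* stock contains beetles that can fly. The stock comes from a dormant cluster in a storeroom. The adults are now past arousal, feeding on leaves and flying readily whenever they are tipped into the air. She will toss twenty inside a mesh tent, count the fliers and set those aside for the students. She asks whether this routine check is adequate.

The plan is adequate. The species deserves a moment's thought, because its fully dormant adults do not fly when tossed even though they can. Had she been testing the cluster while it was still dormant, I would have asked her to put the beetles on an earthen tile half covered with water, from which they fly en masse. I would also have wanted dissections before accepting any claim that their muscles had degenerated.

Her animals, however, have aroused and already take wing on being dropped. She needs only to show that there are fliers in the stock, and each successful toss does that directly. No conclusion of hers depends on interpreting a beetle that falls. Adding a tile or sacrificing animals for dissection would cost time without changing her choice of beetles for the class.

She should count sustained, powered flights, note the number tested and return any nonfliers to the stock box. I recommend that she carry out the toss as written and use the fliers in the practical.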